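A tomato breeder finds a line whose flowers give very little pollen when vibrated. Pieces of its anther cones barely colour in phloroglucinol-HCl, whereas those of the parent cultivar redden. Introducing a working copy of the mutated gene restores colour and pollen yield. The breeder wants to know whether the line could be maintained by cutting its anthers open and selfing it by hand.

**1. How do these two observations arise?**

Colour develops when the reagent reacts mainly with coniferaldehyde residues, so it can fade greatly while lignin remains. Pollen yield depends on both grain survival and anther opening. Pale anthers could thus keep their lignin autofluorescence, open normally and yield little because their grains abort.

**2. Does the genetic rescue make trapped pollen the probable explanation?**

No. The gene may influence wall chemistry and pollen survival by separate routes. Evidence for this separation is limited and comes from Arabidopsis, so the tomato anthers must be examined directly.

**3. What should the breeder do?**

Compare at least three plants of each line, sectioning anthers from late buds through open flowers and using the parent to define normal timing. Apply Alexander stain to anthers with their contents still inside. Purple grains in closed or late-opening anthers make manual extraction worth trying, provided they germinate. Green, collapsed grains in normally opened anthers indicate abortion, which cutting cannot remedy. In that case, maintaining the mutation through heterozygotes is safer.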